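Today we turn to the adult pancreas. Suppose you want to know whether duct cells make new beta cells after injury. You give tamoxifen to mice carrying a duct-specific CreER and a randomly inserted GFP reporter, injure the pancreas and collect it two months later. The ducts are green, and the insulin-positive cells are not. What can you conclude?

You can conclude little until you know that this reporter could have revealed those descendants. The nose offers a warning. After birth, CAG-CAT-EGFP can leave olfactory receptor neurons blank among labelled neighbours, whether you use P0-Cre or Wnt1-Cre. Give P0-Cre the ROSA26-lacZ reporter, and some of those neurons appear. Two drivers can agree simply because they share a faulty readout.

So, besides trying another driver, cross your duct driver to a ROSA26-targeted reporter with a different promoter. Then ask two things of each reporter.

First, can beta cells express it? Recombine it in the germline, wait until your collection age, and count the share of insulin-positive cells labelled. You want nearly all of them.

Second, can it recombine in adults? Induce a broadly expressed CreER at your usual dosing age and measure labelling in the ducts. A transgene that switches readily in embryos may resist later.

Only when both answers are yes does a negative carry weight. Evidence from different laboratories is mixed, and the olfactory pattern may not extend to pancreas, so run these controls yourselves.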